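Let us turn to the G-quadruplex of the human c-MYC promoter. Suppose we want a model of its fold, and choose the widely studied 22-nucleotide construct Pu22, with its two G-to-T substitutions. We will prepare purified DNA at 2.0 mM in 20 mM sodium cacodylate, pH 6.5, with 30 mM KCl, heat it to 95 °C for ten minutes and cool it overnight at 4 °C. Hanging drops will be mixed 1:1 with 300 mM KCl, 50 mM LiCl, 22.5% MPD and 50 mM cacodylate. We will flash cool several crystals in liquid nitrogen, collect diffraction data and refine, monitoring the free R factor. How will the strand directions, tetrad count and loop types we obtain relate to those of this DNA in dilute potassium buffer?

We can start with what macromolecular crystallography assumes. It grew up on globular proteins with one dominant fold, stable enough that packing and precipitant only adjust the surface. Some quadruplexes lack that property. Human telomeric DNA has several folds of similar energy, and concentration and dehydration favour the parallel one. Could 2 mM DNA, high potassium and MPD similarly select an unrepresentative fold here?

For that, we would need a different fold to dominate in dilute buffer. Our sequence is TGAGGGTGGGTAGGGTGGGTAA, whose substitutions leave four runs of exactly three guanines and suppress alternative registers. Two loops contain just one nucleotide, which strongly favours propeller geometry. It is therefore already a very stable parallel quadruplex in dilute potassium, and MPD favours the same state.

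We might also worry about association at this concentration. Stacking through the outer tetrads is likely in the crystal, but that can rearrange the flanking bases without rethreading the core.

We should obtain the same topology as in solution: an intramolecular quadruplex with four parallel strands, three tetrads of anti guanines, and three propeller loops of one, two and one nucleotides. Only the flanking residues, exact loop base positions and any stacked dimer should be treated as potentially specific to the crystal.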